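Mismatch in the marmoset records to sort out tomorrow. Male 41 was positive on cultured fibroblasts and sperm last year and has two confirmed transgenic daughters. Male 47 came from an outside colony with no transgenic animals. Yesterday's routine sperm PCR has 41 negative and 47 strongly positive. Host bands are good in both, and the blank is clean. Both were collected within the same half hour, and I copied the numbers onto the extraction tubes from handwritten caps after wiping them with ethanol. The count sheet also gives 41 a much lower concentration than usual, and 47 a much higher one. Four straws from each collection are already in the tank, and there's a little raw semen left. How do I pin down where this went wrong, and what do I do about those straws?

The two samples were almost certainly swapped, since both genotype and concentration have traded places. The wiped caps are the obvious suspect, but if the counts were done before that step, the swap happened earlier, probably at collection. Either way, the straws may be affected, so all eight go into quarantine with their labels unchanged.

Tomorrow I'd first photograph and save every surviving tube and cap, then write out the order of collection, counting, wiping, extraction and straw filling. Next I'd re-extract part of each raw sample with proteinase K and DTT, one at a time, and run the PCR beside yesterday's extracts and known DNA from each male.

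If the raw semen is also reversed, the error was at collection or in labelling those tubes, and the straws are probably reversed too. If it reads correctly while the old extracts stay reversed, the error came during aliquoting or extraction. If both now read correctly, it was PCR setup or gel loading, and the counts need their own explanation.

To prove identity, I'd compare the samples with both males on the colony's microsatellite panel, which will also reveal mixing. Microchips should be scanned when taking references, and fibroblasts or hair roots are better than blood, which can carry a twin's alleles.

The straws need their own test because they were labelled separately. I'd thaw one from each batch for transgene PCR and microsatellites, checking post-thaw motility at the same time. If each matches one male cleanly and the batches were filled separately, the remaining three of each can be assigned to him with a witnessed, dated correction, keeping them under nitrogen throughout. If they are mixed or the filling history is uncertain, I'd discard them and collect again.

Both males keep their recorded genotypes, with yesterday's result flagged as a suspected swap. From now on, I'd use ethanol-resistant printed labels on tube bodies and finish one male before starting the next.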